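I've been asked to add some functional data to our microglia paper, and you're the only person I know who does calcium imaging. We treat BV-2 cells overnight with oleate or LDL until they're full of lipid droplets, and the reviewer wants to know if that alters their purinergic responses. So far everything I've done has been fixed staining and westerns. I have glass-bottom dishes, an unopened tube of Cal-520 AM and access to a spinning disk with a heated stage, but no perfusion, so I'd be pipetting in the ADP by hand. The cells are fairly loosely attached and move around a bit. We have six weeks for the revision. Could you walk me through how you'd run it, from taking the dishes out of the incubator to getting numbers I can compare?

I'd image one ADP addition per dish, comparing oleate and LDL with their vehicles (including matched BSA) on each day. Plate on poly-D-lysine, aiming for 50 to 60% confluence.

Dissolve the Cal-520 in dry DMSO at 2 to 5 mM and freeze aliquots. Rinse gently with warm HBSS containing calcium, magnesium and 20 mM HEPES, then load with 4 µM dye and 0.02% Pluronic F-127 for 45 minutes at 37°C. Rinse twice, never letting the glass dry, and rest for 20 minutes in 1.5 mL. Stagger dishes so timings match.

Use 20x, low 488 nm power and one frame per second. Record a minute of baseline, add 500 µL of warm buffer gently down the wall, and wait two minutes. This checks for responses to pipetting itself. Then add 500 µL of 5x ADP, record for three minutes, and finish with 5 µM ionomycin to confirm that nonresponders are loaded. Tape the dish down beforehand so you can't nudge it.

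In week one, try 0.1 to 100 µM ADP on untreated cells and choose a roughly half-maximal dose and a maximal one. BV-2 cells can express little P2Y12, so if ADP is weak, try 100 µM ATP as a positive control and fallback. Check too whether droplets trap dye, and load at room temperature if they do.

In Fiji, outline the cells, using TrackMate if they leave their outlines, and subtract background. Calculate ΔF/F0, which is the change from baseline divided by baseline. Report peak, area under the curve and percentage responding, with a fixed threshold such as five baseline standard deviations.

Run two or three dishes per condition on four or five independent days, with about 50 cells per dish. Compare daily means, paired by day, since days are your replicates. Confirm droplets in sister dishes, because green BODIPY overlaps Cal-520. That should take three more weeks, leaving two for repeats and writing.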